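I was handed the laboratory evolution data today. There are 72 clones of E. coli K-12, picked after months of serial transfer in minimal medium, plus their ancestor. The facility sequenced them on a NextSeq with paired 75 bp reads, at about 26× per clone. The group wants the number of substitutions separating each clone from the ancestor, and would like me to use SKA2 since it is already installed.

Ordinarily I would build from reads at k=31 and accept the default filters, but that would make these lines seem to evolve too slowly. A k-mer needs five sightings to be kept. My k-mer coverage is at most 26 × (75−31+1)/75, or about 16, and falls further when k-mers with any base below Q20 are rejected. A substitution vanishes whenever either the clone or the ancestor falls short.

So I will let the counts set the cutoff. I will run `ska cov` at k=31 on the ancestor and the thinnest clones, inspect the fit, and take the dip between the error and genuine peaks, probably near 3. Then I will rerun `ska build` on the reads with that `--min-count`.

Totals from `ska nk` should approach genome size, with a deficit suggesting dropout and a surplus suggesting errors or contamination. I will also compare distances and missing sites at neighbouring cutoffs.

I don't know how complete recovery is with reads this short, so I will map a few clones as a check. Depth and cutoff both go in my report.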